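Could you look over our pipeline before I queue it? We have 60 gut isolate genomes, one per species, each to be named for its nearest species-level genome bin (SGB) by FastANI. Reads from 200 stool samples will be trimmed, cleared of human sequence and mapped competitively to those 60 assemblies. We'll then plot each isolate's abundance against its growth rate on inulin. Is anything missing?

The step I paused over was attaching community abundances to cultured organisms. If one procedure names the organism and another names what gets counted, a shared identifier needn't mean the same thing on both sides. With MetaPhlAn profiles, for instance, marker genes can place an isolate in a different SGB from its closest whole-genome match, so it inherits a zero or another bin's numbers. People using those profiles need to put simulated isolate reads through the profiler first.

Your counts, though, come from reads mapped to your own assemblies. Each abundance belongs to a particular genome from the start, and the SGB name is just its caption. You could rename all 60 without moving a point on the plot. Queue the job as written, and pair each genome's mapped abundance with its growth rate.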